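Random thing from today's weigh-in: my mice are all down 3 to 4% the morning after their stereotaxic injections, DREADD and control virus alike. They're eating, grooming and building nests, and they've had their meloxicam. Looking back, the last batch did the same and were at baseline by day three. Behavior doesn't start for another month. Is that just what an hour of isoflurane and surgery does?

Yes, a 3 to 4% dip the next morning is normal. Mice eat and drink less around surgery and lose some fluid under isoflurane. With both groups affected equally and everyone eating, grooming and nesting, I'd expect them back at baseline around day three again, with no bearing on behavior next month.

Finish the meloxicam as planned and keep weighing at the same time each day, since normal daily swings can be about this large. Moist chow or gel on the cage floor helps, as does 0.5 mL of warm subcutaneous saline at surgery if your protocol includes it.

I'd only call the vet if one keeps losing after day two or three, approaches 10% down (or your protocol's limit), becomes hunched or lethargic, or has a swollen or open incision.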